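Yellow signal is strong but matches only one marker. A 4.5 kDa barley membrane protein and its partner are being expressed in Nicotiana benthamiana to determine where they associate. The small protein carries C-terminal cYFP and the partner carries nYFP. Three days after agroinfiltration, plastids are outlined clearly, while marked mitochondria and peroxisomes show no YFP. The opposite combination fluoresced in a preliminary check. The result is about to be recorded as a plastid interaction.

The pattern may be incomplete. Both YFP fragments outweigh this protein, and either can obstruct a targeting signal while leaving bright fluorescence elsewhere. Choosing the smaller fragment does not prevent this. Work through these checks, giving priority to the first three.

1. Locate the opposite combination's signal. Set up both combinations with each of the three markers, making six mixes if the markers share a color. Include negative and single-fluorophore controls, and image them in parallel.

2. Change the tagged end. Build N-terminal fusions of the small protein and repeat the panel. Look for basic residues flanking its transmembrane segment, as these may guide sorting. Use ER and Golgi markers to identify leftover signal.

3. Check dependence on dose. Begin with three strains at OD600 0.1 each, image live after three days, and then try lower and higher densities. Heavy expression can add compartments or cause aggregation, at thresholds that differ among constructs.

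4. Quantify each configuration by itself. In three experiments, obtain Pearson and thresholded Manders coefficients from about ten regions and apply Costes randomization. Film the cells to distinguish lasting co-movement from brief contact. A YFP line profile wider than that of an internal marker suggests the outer membrane.

5. Express each protein singly with an intact fluorescent tag. A site seen only with the partner may indicate recruitment, although reassembled YFP is essentially permanent and can trap complexes.

6. Investigate disagreements. Delete or mutate the suspected signal, placing the tag at the other end. Disappearance of the same compartment supports masking. Report all configurations and seek confirmation by immunolocalizing untagged protein.

The evidence for this fault is narrow and its frequency is unknown, so these checks are how you learn whether it affects your proteins. They matter less if you only need to detect binding, or if the fusions are already known to localize and function normally.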